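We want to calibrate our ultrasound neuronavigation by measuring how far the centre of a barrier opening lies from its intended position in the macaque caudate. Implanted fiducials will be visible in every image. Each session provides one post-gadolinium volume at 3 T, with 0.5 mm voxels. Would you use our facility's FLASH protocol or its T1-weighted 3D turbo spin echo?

Registration is the usual anxiety in targeting work, but your fiducials let you verify that directly. The weak point is taking the centre of whatever looks bright. When a label occupies both the site of interest and the channels running past it, the calculated centre gets dragged toward the channels.

FLASH avoids the strong tissue contrast that hides openings on MPRAGE, yet gadolinium in veins beside the caudate stays conspicuous. Including one would shift your centre toward it. Because the vein is there every session, the shift could look like a reproducible navigation error, which you would then wrongly correct.

Take the turbo spin echo, in its variable-flip-angle form, T1-SPACE. It suppresses moving blood and so helps separate leaked from circulating gadolinium. Run it at TR 700 ms and TE about 6.4 ms, with constant intervals from sonication to injection and from injection to scan. Search the whole beam path for fragments, and use three planes to exclude choroid plexus and slow veins, which may stay bright.

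Groups have had mixed success, and the gain in accuracy hasn't been measured. Acquire both sequences initially, reversing the order each session, and see whether FLASH centres lean toward vessels that SPACE renders dark.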